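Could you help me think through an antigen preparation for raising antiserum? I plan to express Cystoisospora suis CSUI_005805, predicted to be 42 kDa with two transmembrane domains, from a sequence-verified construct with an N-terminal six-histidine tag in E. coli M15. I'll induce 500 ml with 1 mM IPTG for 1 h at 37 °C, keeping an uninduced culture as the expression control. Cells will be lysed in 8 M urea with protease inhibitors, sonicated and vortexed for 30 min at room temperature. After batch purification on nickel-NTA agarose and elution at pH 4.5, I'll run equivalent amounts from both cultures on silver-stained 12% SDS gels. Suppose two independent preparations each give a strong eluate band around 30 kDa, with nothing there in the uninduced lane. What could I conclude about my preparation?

A band 12 kDa below prediction raises the possibility of an E. coli nickel binder, such as SlyD, which runs near that region. But such proteins should also appear in the identically purified uninduced sample, and silver staining would reveal even a little. A host protein would have to go from undetectable to dominant within one hour of induction, twice, and bind in 8 M urea. That is much less likely than your tagged product doing so.

The size itself is less settled. Proteins with transmembrane segments often run fast because of unusual SDS binding and incomplete unfolding, although this is a large shift. An N-terminal tag would also capture a product shortened at its C-terminus. Sequence verification and denaturing lysis don't exclude cleavage or premature termination inside the cells. Even so, a 30 kDa fragment would retain roughly 70% of the sequence, which is ample for raising antiserum.

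You can reasonably conclude that you have reproducibly enriched an induced product that is very likely recombinant CSUI_005805 and suitable as an immunogen after buffer exchange. The gel doesn't establish that it is full length. Mass spectrometry of the band would confirm identity and show which regions are represented.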